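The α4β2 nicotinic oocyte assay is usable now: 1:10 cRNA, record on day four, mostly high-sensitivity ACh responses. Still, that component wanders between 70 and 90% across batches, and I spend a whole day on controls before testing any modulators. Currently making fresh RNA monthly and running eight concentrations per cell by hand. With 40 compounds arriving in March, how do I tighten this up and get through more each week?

I'd make one large, quality-checked batch of each cRNA and switch to a single-concentration screen, saving full curves for hits. Monthly RNA preparations are a likely source of drift, since small errors in concentration or integrity change the effective ratio. Check both on a gel, premix at 1:10 α4:β2, and store single-use aliquots at −80 °C. Keep the injected amount, incubation temperature and recording day fixed.

Some variation between frogs will remain, but it needn't cost a day. Use your existing curves to choose two ACh concentrations, around 10 µM and 1 mM, whose response ratio tracks the high-sensitivity fraction. Measure that on four or five cells, check a reference potentiator such as desformylflustrabromine, and start screening if they meet preset limits.

For the screen, obtain two matching responses to roughly EC20 ACh, preapply compound at 10 µM for 30 to 60 seconds, then coapply it with ACh. Allow three to five minutes between applications and confirm recovery. Normalize within each cell, match the DMSO, and test each compound on three or four cells across two frogs. Use EC50 instead if inhibitors matter equally. At three compounds per cell, that is about 40 to 55 good recordings, or roughly two weeks with staggered injections. Replace the cell whenever washout is incomplete. A programmable valve manifold would be the most useful purchase.

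If the fraction still wanders, try 1:20, accepting smaller currents. If you need to assign hits to one stoichiometry, retest them at 10:1 or request validated pentameric concatemers now, so they are working by March.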